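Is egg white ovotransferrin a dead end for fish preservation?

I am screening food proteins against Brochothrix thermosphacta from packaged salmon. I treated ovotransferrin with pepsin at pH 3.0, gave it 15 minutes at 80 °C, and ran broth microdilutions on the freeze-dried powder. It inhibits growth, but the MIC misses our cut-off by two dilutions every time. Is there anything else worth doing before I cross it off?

Retest it without the heating step. With lactoferrin, stopping pepsin by heat can cost an order of magnitude or more in potency, which would exceed your fourfold shortfall. The evidence is slim and may not extend to your protein or organism, but checking is easy.

Make a fresh digest and split it. Stir 1 M NaOH gradually into one half until it stays at pH 8.0, which inactivates pepsin. Heat the other half as usual, then bring both to the same pH and salt content. Dry them unfractionated and measure MICs on a starting-protein basis with one endpoint. Include intact ovotransferrin and an enzyme blank with matching salt, and check digestion on a gel.

If the heated MIC is at least four times higher across independent digests, heating is probably costing you activity. One dilution is just noise. Your existing repeats cannot tell you, since every one was heated.

People often defend heating because peptides such as lactoferricin tolerate it, but a whole digest may rely on quite different components. If the unheated version passes, confirm it on salmon, with any intended cooking.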